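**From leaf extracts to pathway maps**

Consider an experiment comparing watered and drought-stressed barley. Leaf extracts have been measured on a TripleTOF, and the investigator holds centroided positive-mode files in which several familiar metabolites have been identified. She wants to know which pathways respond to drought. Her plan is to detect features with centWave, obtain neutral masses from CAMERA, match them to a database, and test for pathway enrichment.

The enrichment test sees only compounds that receive a mass, and CAMERA assigns one only when related ions share a group. On these data, the default prefilter, `c(3, 100)`, can erase most adducts and fragments while sparing protonated ions, silently thinning the pathways. Begin instead with `prefilter = c(0, 0)`, group by retention time, and keep peak-shape requirements lenient. Accept settings only if the familiar metabolites retain their companions and yield correct masses. Because the supporting evidence is narrow, compare both prefilter settings before interpreting any pathway.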